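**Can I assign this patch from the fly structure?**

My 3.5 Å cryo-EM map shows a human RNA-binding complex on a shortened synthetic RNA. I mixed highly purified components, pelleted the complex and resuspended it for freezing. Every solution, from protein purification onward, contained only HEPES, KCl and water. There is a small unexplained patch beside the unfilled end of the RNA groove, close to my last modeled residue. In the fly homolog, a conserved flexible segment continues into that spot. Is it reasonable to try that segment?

**Best answer:** Patches like this arise when part of a mobile chain, or something from solution, settles in the same place in many particles. A nucleotide supplied at high concentration during assembly may linger in an empty RNA groove despite pelleting and dilution, and would then deserve the first fit. Your solutions never included one, so that concern does not apply.

Go ahead with the conserved segment. Extend the chain using the fly model as a guide, refine against one half-map and check against the other. Keep only the residues that the density supports.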